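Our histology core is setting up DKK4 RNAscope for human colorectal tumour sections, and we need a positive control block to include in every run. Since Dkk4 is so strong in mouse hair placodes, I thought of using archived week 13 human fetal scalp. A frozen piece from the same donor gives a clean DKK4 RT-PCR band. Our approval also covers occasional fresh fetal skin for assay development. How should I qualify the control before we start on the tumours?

Make your positive block from fresh skin in which you have induced DKK4. Culture pieces on filters at 37°C for about 20 hours in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Prepare a vehicle-treated piece too, and fix another immediately.

Your archived scalp could make you reject a good probe. Unlike mouse placodes, native human placodes show essentially no DKK4 staining, although they express other WNT targets. Your band may reflect only trace transcripts.

Process all three pieces as you do the tumours and embed them together. Stain for DKK4, with EDAR on an adjacent section to locate placodes and confirm that RNA survived. Expect background in the uncultured piece, faint signal with vehicle and clearly more after stimulation.

Accept the block if the stimulated piece stains and the negative control probe is clean, even if native placodes are blank. If that piece is blank too, investigate the probe and ligands before scoring tumours. The evidence for this pattern is limited, so let your first block confirm it. It predicts nothing about expression in the tumours themselves.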